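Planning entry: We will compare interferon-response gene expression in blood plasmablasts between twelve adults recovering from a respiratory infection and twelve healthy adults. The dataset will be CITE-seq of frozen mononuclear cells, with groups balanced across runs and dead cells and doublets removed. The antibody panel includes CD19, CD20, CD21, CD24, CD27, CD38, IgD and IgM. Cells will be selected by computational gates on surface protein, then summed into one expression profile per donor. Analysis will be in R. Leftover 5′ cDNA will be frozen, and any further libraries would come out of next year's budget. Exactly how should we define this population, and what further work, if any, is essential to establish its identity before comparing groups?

Our panel has the markers that usually separate plasmablasts well: very high CD38 and CD27, with little CD20. We should be generous with CD19, which dims on these cells, and leave IgM unrestricted so that we keep unswitched responses. Transitional cells are also CD38-bright, but their CD24, CD20 and IgD exclude them. Activated memory cells can lose CD21, so that marker adds little, but they generally retain CD20.

Could the infection itself move cells into our gate? Interferon can raise CD38, and activated T cells can carry both CD38 and CD27, so antibody background could admit a few impostors. However, we already have each cell's transcriptome. Coordinated MZB1, XBP1, JCHAIN and PRDM1 expression with abundant immunoglobulin RNA would establish a secretory identity without using the interferon genes we want to compare. Some cells may be nondividing plasma cells, which the conventional blood plasmablast definition tolerates.

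We could make receptor libraries from the leftover cDNA, but they would tell us about clonality and somatic mutation. Neither defines a plasmablast, and we are not claiming that these cells recognise the pathogen, so the comparison need not wait for that budget.

Numbers matter more. Plasmablasts are scarce in healthy blood and tolerate freezing poorly, so some donor profiles may rest on very few cells. Balanced runs deal with batch effects but cannot rescue those profiles, and widening the gate would only dilute them with memory cells.

We will define plasmablasts as CD19-positive (including dim), CD20-low/negative, CD27-high, CD38-high, CD24-negative and IgD-negative, with IgM and CD21 unrestricted and identical rules for both groups. We will confirm the secretory programme in our existing RNA data and require about twenty cells per donor, reporting exclusions. We can be confident in that identity, and no further libraries or experiments are essential.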